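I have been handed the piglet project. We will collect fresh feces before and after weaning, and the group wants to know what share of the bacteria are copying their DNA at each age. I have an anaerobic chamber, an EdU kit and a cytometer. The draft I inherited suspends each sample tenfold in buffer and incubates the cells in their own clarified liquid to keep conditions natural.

The medium needs my attention first. With mouse feces, diluted supernatant gives essentially no labeling, probably because it cannot support replication. If piglet material behaves similarly, both ages would read near zero and I might wrongly conclude that weaning changes nothing.

I will start with supernatant mixed 1:1 with reduced BHI containing hemin, which labels mouse samples about as well as pure broth. That guidance rests on healthy mice in one laboratory, so I will try 0, 25, 50, 75 and 100% broth at both ages. I want the least broth that roughly matches pure broth at both.

Washed cells will go in at 1:10, with 20 µM EdU, for three anaerobic hours at 37°C. Then I will fix in 40% ethanol, click on 5 µM far-red azide, wash and stain with SYBR Green. My readout is positives divided by DNA-stained cells, minus that fraction in a clicked no-EdU tube.

I must tell the group that this compares replication potential in my medium. It cannot say how many cells were dividing inside the piglets.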